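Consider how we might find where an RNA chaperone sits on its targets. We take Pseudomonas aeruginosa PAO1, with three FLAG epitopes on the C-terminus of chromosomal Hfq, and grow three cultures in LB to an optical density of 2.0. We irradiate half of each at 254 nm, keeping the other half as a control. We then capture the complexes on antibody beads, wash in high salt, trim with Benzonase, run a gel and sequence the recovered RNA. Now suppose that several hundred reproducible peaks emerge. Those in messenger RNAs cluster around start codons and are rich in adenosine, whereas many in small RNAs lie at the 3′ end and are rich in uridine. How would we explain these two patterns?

Hfq forms a hexameric ring with distinct RNA-binding faces. The distal face holds roughly six A-rich triplets, or 18 nucleotides, while the proximal pore holds about six uridines and favours a free 3′ end. Both footprints fit within trimmed fragments a few tens of nucleotides long.

The tag could conceivably impair Hfq and alter physiology. However, it adds only about 3 kDa per subunit, on the flexible tail outside the binding core, and expression remains chromosomal. Roughly thousands of hexamers face a comparable or larger number of RNA sites, so modest changes in activity could shift which competitors are bound. Creating two new sequence preferences would require altered binding surfaces, which is improbable when both patterns match the normal ones.

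Ultraviolet cross-linking also favours uridine and captures perhaps a few percent of complexes at most. Even so, roughly a billion cells per millilitre supply ample material, and covalent links survive washing and trimming. The bias may inflate U-rich peaks, but it works against the A-rich pattern and does not itself explain the segregation by RNA class. Peak heights are therefore imperfect measures of occupancy.

The patterns are best explained by two binding modes. The distal face binds A-rich, ARN-type repeats near ribosome-binding sites in messenger RNAs, where Hfq can regulate translation. The proximal face grips the uridine tails of Rho-independent terminators in small RNAs. One ring can thus stabilise a small RNA and present it to a target, although these peaks alone do not identify the pairs.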